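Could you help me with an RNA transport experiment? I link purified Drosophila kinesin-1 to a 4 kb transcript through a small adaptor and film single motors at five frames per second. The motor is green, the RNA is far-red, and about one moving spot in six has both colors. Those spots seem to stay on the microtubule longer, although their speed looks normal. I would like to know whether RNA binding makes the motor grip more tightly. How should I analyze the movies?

A quick analysis would credit longer runs to a tighter grip, on the grounds that RNA drag is negligible. Yet a bulky, freely trailing cargo also slows a detached motor's escape. The motor may rebind between frames, joining two runs into one without any change in grip.

Keep the two-color runs apart from the green-only runs, which are your internal control. Fit both with an identical minimum duration and bootstrap R = τ_RNA/τ_bare. Then calculate p = 1 − 1/R, the fraction of escapes that would have to become hidden rebindings if gaps are brief and intrinsic detachment is unchanged. A ratio of 1.5 needs a p of only one third. Merged runs remain exponential, so a clean fit settles nothing.

Verify that the speeds match and that RNA alone does not bind microtubules. Next, shorten the transcript while keeping its adaptor site, or raise the salt. Either should reduce R if rebinding is responsible.

An increase of about half is a tentative guide from kilobase DNA, and folded RNA may differ. Record long enough to capture a doubling.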